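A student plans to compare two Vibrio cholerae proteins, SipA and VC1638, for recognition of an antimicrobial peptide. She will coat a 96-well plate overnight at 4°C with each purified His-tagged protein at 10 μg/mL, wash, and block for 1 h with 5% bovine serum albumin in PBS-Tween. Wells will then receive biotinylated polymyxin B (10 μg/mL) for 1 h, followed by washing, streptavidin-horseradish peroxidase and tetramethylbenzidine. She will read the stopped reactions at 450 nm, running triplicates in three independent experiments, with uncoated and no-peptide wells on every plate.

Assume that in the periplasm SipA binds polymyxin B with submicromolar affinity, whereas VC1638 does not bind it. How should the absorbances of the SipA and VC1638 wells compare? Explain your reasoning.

Colour develops where biotinylated peptide survives washing and recruits streptavidin-peroxidase. Polymyxin B at 10 μg/mL is roughly 7 μM, well above a submicromolar dissociation constant, so it should occupy most accessible sites on the immobilised SipA. VC1638 offers no such sites, and peptide sticking to plastic or albumin will be measured by the uncoated wells.

Could SipA be holding the biotin instead of the peptide? That would require a separate biotin-binding pocket, which is rare and which nothing here suggests. Biotin buried in such a pocket would also be largely unavailable to streptavidin, so it would be a poor source of signal. SipA's affinity for polymyxin B itself is sufficient to explain retention.

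**The SipA wells should give a clearly higher absorbance at 450 nm than the VC1638 wells**, consistently across the three experiments. VC1638 should read close to the uncoated wells that received peptide, and the no-peptide wells should be near blank for both proteins.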